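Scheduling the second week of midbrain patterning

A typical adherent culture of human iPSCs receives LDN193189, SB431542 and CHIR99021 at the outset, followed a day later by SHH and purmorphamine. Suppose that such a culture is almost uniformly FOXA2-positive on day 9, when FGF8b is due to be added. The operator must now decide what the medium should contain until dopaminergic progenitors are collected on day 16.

As a starting point, retain 2 µM purmorphamine until collection. Although uniform FOXA2 makes the agonist look dispensable, removing it can leave far fewer cells expressing EN1, with no warning from FOXA2, LMX1A or OTX2 counts.

Because this effect is not widely replicated, verify it for each line. Compare day 9 withdrawal against continued treatment in three or more differentiations, with identical harvest days and otherwise identical media. Select the duration that reproducibly maximizes EN1/LMX1A double-positive cells as a proportion of total nuclei while maintaining FOXA2 and OTX2.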